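Can a drug that protects a receptor leave cells with less of it? In mice receiving antibody therapy, blocking the shedding of CD16a preserves this immune receptor on natural killer cells in blood. Within tumours, its level can drop instead, probably because production and uptake into the cell also change.

A level is set by every route in and out, so knowing one effect of a drug does not fix the direction of the readout.

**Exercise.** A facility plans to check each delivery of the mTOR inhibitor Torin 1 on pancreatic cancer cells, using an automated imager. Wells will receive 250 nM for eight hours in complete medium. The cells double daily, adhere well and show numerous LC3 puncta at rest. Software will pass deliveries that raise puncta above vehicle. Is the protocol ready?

**Solution.** The rule considers only one route affecting the measured pool. Puncta correspond to surface receptor, and stimulated formation to the intended drug effect. The neglected route is lysosomal clearance. Should that accelerate more, the software would reject active deliveries.

The protocol is therefore not ready. In renal carcinoma cells with high basal flux, mTOR inhibition can lower puncta and LC3-II within hours by clearing autophagosomes faster. For this line and inhibitor, that is a suspicion to test. Run trusted Torin 1 and vehicle at the planned dose and time, each with and without chloroquine at a tolerated dose that accumulates LC3. Blot matching wells for LC3-II and phospho-S6. Program the direction and limits from at least three independent runs. If the reference lowers LC3, make prevention of that fall by chloroquine a condition of passing.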